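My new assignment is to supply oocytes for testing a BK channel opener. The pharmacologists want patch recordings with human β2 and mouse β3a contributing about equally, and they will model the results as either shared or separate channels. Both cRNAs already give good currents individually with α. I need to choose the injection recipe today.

Equal doses would give them essentially β2 currents, even though mouse β3a expresses readily alone and inactivates two to three times faster. I will therefore titrate β3a at 4, 8, 12 and 24 times β2, holding β2:α near 1:1 and keeping stocks and oocyte batch constant. From drug-free recordings of all the mixes, I will fit one β2 advantage, s, which converts doses Q2 and Q3 into the effective β2 fraction p = sQ2/(sQ2 + Q3). Their assembly models must use p. Balance comes at an s-fold β3a excess, probably fourfold or more.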